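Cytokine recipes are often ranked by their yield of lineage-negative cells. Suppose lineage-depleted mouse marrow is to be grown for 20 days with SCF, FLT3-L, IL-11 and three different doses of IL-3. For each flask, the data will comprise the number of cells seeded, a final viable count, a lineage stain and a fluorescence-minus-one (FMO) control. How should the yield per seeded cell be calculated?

The measured lineage-negative fraction comes from a gate, and mast cells accumulating in these cultures can cross it by binding antibodies nonspecifically. An FMO misses binding by the antibodies it omits, so yields can be underestimated and recipes misranked.

For each flask, stain an otherwise complete panel with the gated antibodies replaced by controls matched for isotype, fluorochrome and concentration. Gate above this tube's dim population wherever it exceeds the FMO, confirming that fresh marrow positives still clear it. Then calculate yield = viable count × lineage-negative fraction ÷ cells seeded, reporting FcεR1α-positive and FcεR1α-negative yields separately.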